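Cells start responding when we start handling them, well before we start measuring. Electrophysiologists see this in BeHAPe cells, an engineered human line. Pipette them or resuspend them in fresh medium, and their membranes bulge into blebs that hinder an electrode's seal. An off-target mutation probably makes them so sensitive.

The change can also be invisible. Deprive cultured cells of serum to reduce background, and they can cease activating their own growth factor receptor, probably because they now hold less of the factor. Added factor still works, so everything seems fine. Both preparations take away something that the experiment depended on.

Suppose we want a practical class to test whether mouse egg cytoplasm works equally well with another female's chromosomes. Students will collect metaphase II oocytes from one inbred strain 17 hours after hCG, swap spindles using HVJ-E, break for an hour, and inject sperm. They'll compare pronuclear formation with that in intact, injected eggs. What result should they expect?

Genetics predicts no difference. But one group has just been manipulated, and may no longer be in the condition we assume. Aspiration and fusion match the pipetting, while meiotic arrest, like that self-stimulation, can be lost in a cell that looks healthy. So the class may find lower fertilization and wrongly decide that cytoplasm prefers its own chromosomes.

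What the analogies can't tell you is that spindle transfer can activate mouse eggs even with HVJ-E, probably by letting calcium in. During the break, some may enter anaphase with no sperm present. Laboratories don't all agree, so have the class test both orders at matched egg age and stain some waiting eggs for tubulin and DNA. In the new arm, inject first, move immediately into 2.5 µM cytochalasin B for 5–10 minutes, then exchange, fuse quickly and wash. That sequence can keep normal fertilization close to injection alone.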